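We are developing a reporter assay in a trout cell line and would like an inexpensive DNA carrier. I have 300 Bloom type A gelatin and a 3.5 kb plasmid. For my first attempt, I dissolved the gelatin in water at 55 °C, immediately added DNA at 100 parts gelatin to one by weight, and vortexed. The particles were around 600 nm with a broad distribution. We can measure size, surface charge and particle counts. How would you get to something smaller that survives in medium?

The most valuable change is to let the gelatin cool before you add the plasmid. Using it immediately seems sensible because it is fully dissolved and fluid, but assembly at 55 °C tends to give uneven particles at least twice the size you could otherwise get. Adjusting the ratio alone would leave that problem in place.

1. Dissolve the gelatin at 55 °C in purified water at roughly pH 6, leaving out salt. Make a series from 2 to 10 mg/mL, and dilute the plasmid separately to 100 µg/mL. Equal volumes will then cover 20:1 to 100:1.
2. Move everything to a 37 °C bath. Wait until a thermometer in a matching tube shows that the liquid has reached that temperature.
3. Transfer the DNA into the same volume of gelatin and vortex for 60 seconds at maximum speed.
4. Read diameter, polydispersity index and zeta potential for each ratio. Find where the charge changes sign and stay slightly away from that point, where aggregation is likely. Your target is 150–200 nm with an index near 0.2. Use only a ratio you have actually measured.
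5. Stabilize the chosen particles by alternating 30 minutes at 55 °C with 5 minutes in ice water, for four cycles. Heating after assembly appears to set the complexes, so you can avoid crosslinkers that might attach covalently to the plasmid.
6. Count treated and untreated particles by nanoparticle tracking, then count again after four hours in medium. The standard check uses 37 °C, but include your trout culture temperature too. Cycling should reduce losses, though it will not prevent them.

The evidence behind these settings is thin and concerns a lower Bloom gelatin than yours. Compare mixing at 23, 37 and 55 °C at one ratio away from neutrality, bearing in mind that the two cooler settings may be close. Also confirm that cycling preserves reporter expression in your cells.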